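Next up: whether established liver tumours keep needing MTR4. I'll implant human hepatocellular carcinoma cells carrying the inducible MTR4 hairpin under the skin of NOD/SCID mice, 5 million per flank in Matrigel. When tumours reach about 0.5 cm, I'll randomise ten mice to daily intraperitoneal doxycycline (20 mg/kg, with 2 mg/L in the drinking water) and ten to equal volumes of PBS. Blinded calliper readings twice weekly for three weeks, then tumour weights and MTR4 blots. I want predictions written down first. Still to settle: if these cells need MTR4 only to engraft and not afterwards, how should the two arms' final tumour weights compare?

I start with the timing. Both arms engraft with the hairpin uninduced, and a 0.5 cm tumour should be established, so a requirement confined to engraftment has already been met at randomisation. Any hairpin leakiness would affect both arms alike.

Inducible knockdown was developed in cultured cells, where a little doxycycline reaches everything and does little else. I need to ask whether that holds in a xenograft, because PBS doesn't control for the drug, which can inhibit mitochondrial translation and matrix metalloproteinases. The water contributes very little: roughly 4 mL daily at 2 mg/L gives a 25 g mouse about 0.3 mg/kg. The 20 mg/kg injection is an ordinary inducing dose. I'd roughly expect plasma peaks of several µg/mL, mostly protein-bound and declining over hours, whereas marked growth inhibition generally takes sustained free concentrations of several to tens of µg/mL. Slight slowing is possible, but I doubt it would reach the third or more needed to stand out from usual xenograft variation.

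Delivery is the other assumption. Doxycycline penetrates tissue well, so I expect induction in vascularised tumours this size, and the blots will check it.

My written prediction is that final tumour weights will be about the same in both arms, with a ratio near one and overlapping growth curves, despite clearly reduced MTR4 in the doxycycline arm. If treated tumours came out substantially smaller, I'd confirm the attribution to MTR4 using doxycycline-treated control-hairpin tumours.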